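Nitrite can build up in a bottle of benzene-degrading microbes while the benzene sits untouched. In heavily diluted cultures, other community members probably reduce nitrate using the medium's vitamins first. Convert that nitrite into benzene consumed, and you report degradation that hasn't begun.

Now picture lettuce in an aerated nutrient tank. Manganese disappears from the water, but perhaps only half reaches the plants. The remainder possibly precipitates or is oxidised by microbes. In both cases, we overestimate a process by forgetting that others move the same number.

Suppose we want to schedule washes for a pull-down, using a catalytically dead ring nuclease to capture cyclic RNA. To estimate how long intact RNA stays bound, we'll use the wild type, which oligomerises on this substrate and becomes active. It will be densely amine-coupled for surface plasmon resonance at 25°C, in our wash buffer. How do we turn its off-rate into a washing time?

Ask first what else moves that number. The falling trace is our tank losing manganese. Some ligand dissociates, but some is probably cut by neighbouring protomers and leaves as products. We'd overestimate the off-rate and needlessly rush the washes.

Crowding can make such an enzyme's binding look around fifty times weaker, with no evident tightening from stacking. That size is known for just one protein, so measure your own. Prepare six surfaces, halving the coupling concentration from 1 µM, and follow the native KD down to its plateau. Confirm it with a non-cleavable analogue, whose KD should ignore density. Then base your trial washes on the off-rate from those sparse surfaces.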